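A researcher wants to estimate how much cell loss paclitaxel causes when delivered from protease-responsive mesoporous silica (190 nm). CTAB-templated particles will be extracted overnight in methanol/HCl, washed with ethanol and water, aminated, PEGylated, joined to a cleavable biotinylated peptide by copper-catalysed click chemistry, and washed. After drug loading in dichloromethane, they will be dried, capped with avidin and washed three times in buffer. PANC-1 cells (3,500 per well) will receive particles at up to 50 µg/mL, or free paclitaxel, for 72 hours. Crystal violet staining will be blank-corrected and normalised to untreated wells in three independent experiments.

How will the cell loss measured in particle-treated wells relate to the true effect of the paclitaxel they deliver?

Let's start with what crystal violet measures, which is the biomass still attached after 72 hours. Normalising to untreated wells assigns everything the particles do to paclitaxel, so we need to ask whether the carrier could remove cells by itself.

Our strongest candidate is leftover CTAB, which harms cells at low micromolar concentrations, roughly 1 µg/mL. At the top particle dose, we would need around 2% of the particle mass to be releasable surfactant. Unextracted particles would easily supply that, but acidic methanol displaces the surfactant from silica, and ours then go through several reactions, solvents and washes. It is unlikely that so much survives and then emerges in the medium.

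Next we have copper from the click reaction, which surface amines could retain. Even a residue of 0.1% by mass, fully released, gives less than 1 µM, well below the tens of micromolar or more usually needed to harm cells in serum. The PEGylated, protein-capped silica itself should also be well tolerated at 50 µg/mL.

Could the particles bind crystal violet and hide cell loss? Silica does adsorb cationic dyes, but we have only about 5 to 10 µg per well, its surface is coated, and much of it is washed away. That might slightly raise the floor where few cells remain, but is unlikely to reshape the curve.

We should therefore expect the measured cell loss to track the true effect of the paclitaxel in the preparation closely, with little contribution from the carrier. Empty capped particles at the top dose would confirm that, and should look much like untreated wells. The loss includes both growth arrest and death, and it measures the drug's effect without establishing how the drug was released.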